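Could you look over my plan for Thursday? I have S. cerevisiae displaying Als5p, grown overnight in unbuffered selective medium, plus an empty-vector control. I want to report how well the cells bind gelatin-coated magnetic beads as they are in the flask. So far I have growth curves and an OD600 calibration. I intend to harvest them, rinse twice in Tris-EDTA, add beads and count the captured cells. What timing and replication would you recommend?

Rinsing into buffer is customary, but it would make your cells stickier than they were in the flask. Force is thought to cluster Als5p into high-avidity patches, and a single spin with gentle resuspension can add roughly 70% to initial binding without any vortexing.

1. Regrow both strains in selective medium buffered with 50 mM MES at pH 5.5, and assay directly in it. Never pellet the baseline cells.
2. Read density on an aliquot you then discard. Swirl lightly and slowly pipette 1 mL of culture per tube.
3. Add one bead per ten cells. Shake at 170 rpm for a fixed time of at most ten minutes, since longer shaking also activates cells.
4. Collect the beads magnetically, wash them once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads and read OD600. The count includes aggregated cells.

Run triplicates from at least two cultures. If Tris-EDTA is essential, rehearse the exchange with the culture's own medium, and accept it only if binding matches that of never-centrifuged cells.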